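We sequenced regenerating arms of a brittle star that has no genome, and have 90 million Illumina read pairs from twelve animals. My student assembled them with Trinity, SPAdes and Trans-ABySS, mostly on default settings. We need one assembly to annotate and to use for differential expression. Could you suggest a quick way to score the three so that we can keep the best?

Such assemblies differ because each program resolves ambiguous read overlaps differently, keeping many alternatives, collapsing them or breaking the contig. The scores take sides on those choices. RSEM-EVAL follows completeness and, despite its size penalty, tolerates heavy duplication and misassembly. TransRate favors correct, lean assemblies, even fragmented ones. Picking one score therefore largely picks your winner.

Drop contigs under 200 bases from all three, and run both scores with identical reads. Labs report mixed results and the scores sometimes agree, so check whether your rankings conflict.

If they do, let separate measurements decide. Count complete BUSCOs and known proteins covered almost entirely by one contig, and discard clearly fragmented or incomplete candidates. Among those with similar completeness, keep the one with the lowest duplicated BUSCO and TransRate uncovered-base fractions.

If only a redundant assembly is complete enough, cluster it and confirm that duplication falls while complete genes remain, even if RSEM-EVAL worsens. Inspect contigs matching unrelated proteins for false joins, then report both scores and your trade-off.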